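A fit that cannot adjust a wrong assumption adjusts something else.

In fluorescence-guided surgery, stray lamplight can make a spectrum's background climb towards longer wavelengths. Software that forbids a climbing background diverts that light into its tumour-marker estimate, widening the uncertainty and probably understating faint signals.

Neutron studies of soapy films usually fit one structure to samples containing different hydrogen isotopes. Yet buried layers can appear in two samples and not a third, possibly because isotopes alter assembly. Enforced sameness can then distort other layers. Both analyses dictate something that needed testing.

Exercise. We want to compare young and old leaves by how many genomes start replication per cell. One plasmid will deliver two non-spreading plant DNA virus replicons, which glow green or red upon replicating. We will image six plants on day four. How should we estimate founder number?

Solution. Converting colours into founders requires a proportion, and a wrongly imposed proportion corrupts whatever is calculated from it. The green share corresponds to the background slope or buried layer. Setting it at half makes doubles lost through imbalance look like missing founders, possibly inventing an age difference.

A shared plasmid equalises delivery, but one colour may supply just 13–32% of founders, so the double-positive fraction cannot determine their number. Count green-only (G), red-only (R) and double (B) cells in every leaf. Calculate λg = ln(1 + B/R) and λr = ln(1 + B/G). Compare ages by the sum, λ, and report the green share, λg/λ.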